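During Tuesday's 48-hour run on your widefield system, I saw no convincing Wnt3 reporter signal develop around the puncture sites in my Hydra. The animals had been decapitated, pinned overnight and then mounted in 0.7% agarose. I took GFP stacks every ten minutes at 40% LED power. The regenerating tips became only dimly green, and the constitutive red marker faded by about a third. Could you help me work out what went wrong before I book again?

My best bet is too much light. Losing a third of the constitutive red suggests bleaching, and 289 stacks could both bleach GFP and slow regeneration. The regenerating tips are your positive control, so with those dim, you could easily have missed weaker puncture signals.

Next, two days in agarose may have impaired regeneration through confinement or poor oxygenation. Use a thin layer of low-melting agarose, cooled below 30 °C, under plenty of medium at 18 to 20 °C. The reporter may also be weak or mosaic, so select animals with bright hypostomes. Finally, pinning may not have induced organizers. Remove the foot too, and check that the pins stay in for at least 12 hours. Check the strain as well. Most reporters derive from AEP, which can switch on Wnt genes at punctures without forming heads, so any signal there may be weak and brief even with good imaging.

Before rebooking, prepare about fifteen free and fifteen mounted animals, and image them only at 0, 24 and 48 hours with Tuesday's settings. Bright tips in both groups implicate light, while bright tips only in free animals implicate mounting. Dim tips throughout point to the reporter or detection settings. Pin some Basel or 105 animals alongside and leave them free. If only they form extra heads within a week, suspect your reporter's background, and image just the early wound response or use Wnt3 in situs in Basel. If neither strain does, try pinning for 24 hours.

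For the next run, start at 5 to 10% power with 2 × 2 binning and three to five planes every 30 to 60 minutes. Leave one mounted animal unilluminated until the end for comparison. If mounting proves harmful, use snapshots of free animals instead.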